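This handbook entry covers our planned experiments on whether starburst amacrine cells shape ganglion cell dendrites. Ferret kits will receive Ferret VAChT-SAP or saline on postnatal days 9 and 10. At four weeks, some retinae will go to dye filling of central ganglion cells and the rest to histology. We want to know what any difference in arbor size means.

1. Plan to count every retinal layer. This treatment eliminates roughly 90% of horizontal cells in central ferret retina, rivaling the starburst loss, despite selective antibody staining and mostly surviving ganglion cells.
2. Process both groups together so that staining is comparable. Use 4% paraformaldehyde for 10 minutes, then 30% sucrose, and cryosection at 18 μm.
3. Reduce background with 4 hours in 10% donkey serum and 0.3% Triton X-100.
4. Stain overnight at 4°C for calbindin (1:1,000), calretinin (1:500), ChAT (1:50), Brn3a (1:50) or recoverin (1:1,000). Never omit the first two, because the others miss horizontal cells.
5. Wash, add secondaries (1:200) for 2 hours, rewash and mount with DAPI to show the layers. Horizontal cells occupy the inner nuclear layer's outer edge.
6. Match locations by counting two 1-mm fields, 500 μm either side of the optic nerve head, in four to six sections per retina. Record thickness, since treated retinae thin.
7. Because counts cannot single out the responsible loss, record arbor changes as effects of the treatment and list every depleted class alongside them.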